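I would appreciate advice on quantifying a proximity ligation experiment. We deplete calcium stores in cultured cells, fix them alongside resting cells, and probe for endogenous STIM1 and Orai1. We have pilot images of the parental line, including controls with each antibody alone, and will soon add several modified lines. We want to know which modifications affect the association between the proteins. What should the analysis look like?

Plan to record three things for every cell: spot number, spot area and intensity. Number alone is the usual choice, but these proteins cluster on store depletion, and the response can appear as larger spots with no extra ones. Elsewhere it appears as a clear rise in number. This variation between labs remains unexplained, so find out what happens in your hands.

**Let the pilot select the endpoint.** Treat depleted parental cells as the positive control and resting cells as the negative, with single-antibody samples defining background. Whichever measure distinguishes depleted from resting cells most consistently over repeats becomes primary. Record that decision before analysing modified lines. Take your expected effect size from the pilot too, as the evidence behind area is modest.

**Make the samples comparable.** Process them side by side with the same amplification time, which itself influences size. Collect confocal images below saturation, sampling even the smallest spot with several pixels. Stick to one way of selecting planes or projecting, and remember that projection can overlap separate spots.

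**Segment them consistently.** As a working default, define cell boundaries without reference to the spots and remove background. Derive a single threshold for each experiment from the single-antibody samples, and verify that resting spots remain. Measured area moves with the threshold, so avoid setting it automatically image by image.

**Preserve large spots.** Apply Fiji's Analyze Particles inside each boundary, excluding noise with a minimum size. Skip watershed, circularity limits and a restrictive maximum, all of which work against enlarged spots. Maxima detection cannot supply size.

**Calculate the response.** Keep count, total positive area and integrated intensity. Mean spot area, in µm², equals total positive area divided by count and has no value in spotless cells. It indexes relative proximity and cannot tell you how many complexes exist. Compare depleted with resting cells within each line, then compare those changes between lines over independent experiments.

**Test the conclusion.** Look for agreement between area and intensity, stability at slightly different thresholds, and consistency with measured store-operated calcium entry.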